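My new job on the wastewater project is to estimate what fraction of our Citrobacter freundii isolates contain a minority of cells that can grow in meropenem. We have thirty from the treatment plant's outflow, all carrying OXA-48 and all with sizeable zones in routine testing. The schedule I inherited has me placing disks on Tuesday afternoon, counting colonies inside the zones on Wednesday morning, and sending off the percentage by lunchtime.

Wednesday's percentage could be too low. In OXA-48 producers, the surviving minority can be invisible overnight and form colonies by 40 hours, so the schedule must run into Thursday.

I will give each Mueller–Hinton lawn a 10 µg meropenem disk and another containing 10 µg meropenem plus 5 µg avibactam, with a susceptible strain alongside. After 18–20 hours at 37 °C, I will measure, count and photograph. Only those diameters count towards susceptibility categories, and empty zones remain undetermined. Everything then goes back until hour 40, when I will check against the photographs.

Might the drug simply wear out? A control zone that stays empty argues against that, and I will repeat the run if it does not. Colonies around meropenem but none around the combination would point to the enzyme.

Confirmed Citrobacter freundii colonies on either day make an isolate positive, while screen-negative requires a clear zone at 40 hours. Evidence for this timing is thin, so I will report both days' fractions and check late positives promptly by population analysis profiling.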